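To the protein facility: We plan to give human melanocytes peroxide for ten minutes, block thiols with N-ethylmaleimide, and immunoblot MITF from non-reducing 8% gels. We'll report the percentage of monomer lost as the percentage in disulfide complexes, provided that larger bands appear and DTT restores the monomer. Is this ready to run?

Reply: Your percentage assumes that treatment leaves the target equally visible to its probe. When treatment conceals a recognition site, signal falls though the target stays. In mouse eggs recovering from DNA damage without microtubules, a stain for breaks fades while damage persists, probably because disordered chromosomes exclude the labelling enzyme. Oxidation probably hides MITF from antibody too, so you would overstate complexes.

Most MITF can stay at monomer size, unseen until reduced, and your DTT control cannot distinguish that from release out of complexes. Please add a diagonal gel. Excise a duplicate non-reducing lane, reduce it in 500 mM DTT at 65 °C for 15 minutes, run it into a second gel, and blot. Report the spots that drop from larger species as an approximate share of all signal at monomer height.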